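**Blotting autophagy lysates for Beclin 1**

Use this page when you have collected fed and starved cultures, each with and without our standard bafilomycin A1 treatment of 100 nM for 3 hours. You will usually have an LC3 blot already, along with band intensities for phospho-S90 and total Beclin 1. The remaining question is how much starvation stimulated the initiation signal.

1. Divide each phospho-S90 intensity by total Beclin 1 to correct for protein abundance.
2. Report starved over fed from untreated cultures only. Our bafilomycin treatment raises phospho-S90 without starvation, so treated fed cells are not a negative control and can make the response look too small.
3. Record treated fed over untreated fed, because the drug's contribution needs measuring in your cells.
4. Run another fed pair after 1 hour of 5 mM N-acetylcysteine. This scavenger prevents the drug-induced band, implicating reactive oxygen species, but the evidence is narrow enough to warrant checking.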